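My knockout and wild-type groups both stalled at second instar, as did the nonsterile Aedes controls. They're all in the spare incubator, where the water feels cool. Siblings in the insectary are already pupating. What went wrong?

The spare incubator is most likely too cold. Your nonsterile controls stalled too, which argues against the knockout or missing microbes, and their pupating siblings show that the egg batch was fine.

Put the same thermometer in the larval water in both places, aiming for 27 to 28 C. Don't trust the display, and log overnight if you can, since temperatures may drop when the lights go off. Development slows markedly around 20 C and crawls in the mid teens. If the air is warm but the water is cool, evaporation is responsible, so cover the containers loosely, add a pan of water and move them away from the fan.

Today, move half the nonsterile controls to the insectary in their existing water. If cold is the cause, they should moult within about two days. If they stay stalled, or the temperatures match, compare food and density with the insectary trays, then try fresh insectary water and diet in a clean container. Feed lightly while they're cold, because leftovers foul the water.

The larvae will probably recover, but restart any comparison of development time or size, since chilling affects both. Hatch the next batch once a dummy container has held temperature for 48 hours, or rear everything in the insectary.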